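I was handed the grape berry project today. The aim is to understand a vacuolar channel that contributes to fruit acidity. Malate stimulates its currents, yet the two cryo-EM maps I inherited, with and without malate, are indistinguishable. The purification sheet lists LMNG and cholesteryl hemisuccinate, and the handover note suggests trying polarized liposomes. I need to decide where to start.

Before making liposomes, I should question what both samples shared. Cholesteryl hemisuccinate concentrates in micelles, and its succinate could occupy the malate-binding arginines, holding both preparations in a lipid-plugged state. I'll look for sterols reaching those residues through lateral openings. The precedent is thin, so I need a direct test. I'll leave the additive out from extraction onward, image with and without malate, and sort particles by pore and lipid density without symmetry. Backbone overlays could miss unplugging entirely. Liposomes come next if the omission makes no difference.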